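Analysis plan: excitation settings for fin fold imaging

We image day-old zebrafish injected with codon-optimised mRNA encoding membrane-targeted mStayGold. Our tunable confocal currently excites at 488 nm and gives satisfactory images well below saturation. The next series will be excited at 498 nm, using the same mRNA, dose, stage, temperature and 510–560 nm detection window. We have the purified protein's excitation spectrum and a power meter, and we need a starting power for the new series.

Scale the existing power using the excitation spectrum, in the ordinary way. Read the relative excitation E at both wavelengths and calculate P(498) = P(488) × E(488)/E(498). The difference in photon energy is about 2% and can be ignored. We will set this power with the meter after the objective, keep the scanned area unchanged, and inspect a test image for normal signal and stray laser light.

Purified-protein data become unreliable when they are used to predict the signal from a different protein in an animal, because the amounts that fold, mature and persist may differ. At 488 nm in embryos like ours, mStayGold is merely level with mNeonGreen, StayGold-E138D is roughly half as bright, and mBaoJin is also weaker, although all three bleach more slowly. Such a swap calls for brightness measured in embryos against a co-injected red standard.

Our two series use the same protein under the same biological conditions. Its abundance cancels from the ratio and is already reflected in our working power. We will therefore proceed without a new injection calibration.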